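A chemist tagging ketones in river organic matter would naturally assume that surplus reagent does no harm. In fact, a large excess of ammonium acetate and cyanoborohydride tags almost as poorly as too little, for unknown reasons. Conversion improves with a moderate dose and a longer wait, though less carbon is recovered.

What carries over is that useful yield can peak well below maximum input.

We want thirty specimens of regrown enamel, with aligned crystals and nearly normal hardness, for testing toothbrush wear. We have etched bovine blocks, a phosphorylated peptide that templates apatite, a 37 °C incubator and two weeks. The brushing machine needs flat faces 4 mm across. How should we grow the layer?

We must choose how hard to drive a formation step, and a production job tempts us to choose the maximum. Strong driving, however, often favours unwanted products. The cases match in pattern, with no shared chemistry implied.

| Ketone tagging | Enamel growth |
|---|---|
| Reagent dose | Supersaturation |
| Tagged molecules | Aligned crystals |
| Longer reaction | More days of immersion |

A concentrated bath could therefore leave us measuring the wear of a disordered crust and attributing it to repaired enamel.

Strongly supersaturated calcium phosphate buffer can give such a crust despite a good template and trace fluoride, probably because spontaneous precipitation overwhelms growth from the surface. Grow the coated blocks in artificial saliva instead, replacing it daily for about six days. Include uncoated blocks, which should gain little. Section spare specimens to confirm alignment, and compare their nanoindentation hardness with sound enamel. If the layer is ordered but thin, extend the incubation before doubting the peptide.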